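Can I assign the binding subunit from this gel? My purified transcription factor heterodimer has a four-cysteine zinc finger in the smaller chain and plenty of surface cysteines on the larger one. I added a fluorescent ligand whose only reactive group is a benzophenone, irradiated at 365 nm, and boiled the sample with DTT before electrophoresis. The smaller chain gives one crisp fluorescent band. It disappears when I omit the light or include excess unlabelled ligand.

Yes, report the smaller chain as the crosslinked subunit. A band can mislead when the probe attaches by a disulfide, as rabeprazole-type compounds do at zinc sites. Free thiols can then remove or relocate the label, so those experiments call for brief labelling with N-ethylmaleimide already present. Your benzophenone makes a carbon–carbon bond that thiols cannot exchange, consistent with its surviving boiling in DTT. You therefore need no capping step. The dependence on light and the competition support the normal reading, that the ligand binds on or immediately beside that chain.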